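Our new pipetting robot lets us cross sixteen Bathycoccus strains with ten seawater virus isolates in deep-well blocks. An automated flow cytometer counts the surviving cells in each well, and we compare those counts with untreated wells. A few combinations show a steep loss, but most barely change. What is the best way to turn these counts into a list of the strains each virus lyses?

Most people would choose a cell-loss cutoff and add replicates. Neither reveals lysis that appears only in soft agarose. That happens in related Ostreococcus, occasionally in reverse, so check your whole panel both ways. Using identical starters, lysates, light and temperature, follow wells for fifteen days and spot duplicate 3 µl drops on cells in 0.15% agarose, scoring at seven. Retest conflicts by dilution, looking for individual plaques, and make one list per format. For strains that cannot form lawns, vary the liquid dose and draw conclusions about liquid only.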